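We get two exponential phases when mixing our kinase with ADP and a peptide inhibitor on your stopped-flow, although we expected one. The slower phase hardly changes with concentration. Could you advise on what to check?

The likeliest explanation is binding followed by a conformational change, which is common in kinases and gives a slow rate that levels off with concentration. Slow exchange between two forms of the free kinase can look similar.

First, please run kinase against buffer, and ligands against buffer, over the same time window. If the slow phase persists, narrow the excitation slits to reduce photobleaching, match DMSO and glycerol between syringes, and allow five minutes for temperature equilibration.

If those traces are flat, put saturating ADP (typically 0.5 to 1 mM, with 10 mM magnesium chloride) in both syringes and mix kinase against peptide. If the slow phase disappears, it was associated with nucleotide binding, and you can simply keep preincubating.

If it remains, vary the peptide from below its Kd to about ten times above, keeping at least a fivefold excess over kinase where signal allows. A slow rate that falls with concentration indicates a change before binding. One that rises to a plateau suggests a change afterward, although it does not prove it. If the two amplitudes keep a fixed ratio, check for mixed phosphorylation states by intact mass and for aggregates by gel filtration.

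With clean controls and uniform protein, keep both phases and fit the series globally. A chase with a competing peptide will help by supplying an independent off rate.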